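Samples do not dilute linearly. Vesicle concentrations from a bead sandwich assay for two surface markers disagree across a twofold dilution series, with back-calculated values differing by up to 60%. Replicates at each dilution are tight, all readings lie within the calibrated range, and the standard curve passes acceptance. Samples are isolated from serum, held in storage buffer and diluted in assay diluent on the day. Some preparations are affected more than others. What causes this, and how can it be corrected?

The likeliest cause is a matrix effect that fades with dilution. Residual serum proteins and lipoproteins vary between preparations, and the proportion of storage buffer changes at each step. A passing standard curve tests neither.

Run an extended series of one good and one poor preparation, with and without a known vesicle spike. Also spike storage buffer alone at the same dilutions.

- If recovery is poor in buffer alone, exchange samples into assay diluent, or hold the buffer fraction constant in all wells, including standards.
- If recovery is poor only in samples, suspect serum carryover. Dilute further or add size exclusion cleanup, followed by a density gradient if lipoproteins persist.
- If concentrated samples read low and improve with more beads or detection antibody, reagents are limiting. Dilute further, since saturation can still give readings within range.
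- If recovery is good but values still drift, samples and standard may respond differently because of vesicle size or marker density. Try a pooled serum vesicle calibrator.

Set the minimum dilution where recovery is 80 to 120% and three consecutive corrected values agree within 20%. If values fall with dilution, suspect adsorption first, and use low-binding tubes with 0.1 to 1% BSA in the diluent.

If no plateau appears, compare samples at one fixed dilution and report relative units.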